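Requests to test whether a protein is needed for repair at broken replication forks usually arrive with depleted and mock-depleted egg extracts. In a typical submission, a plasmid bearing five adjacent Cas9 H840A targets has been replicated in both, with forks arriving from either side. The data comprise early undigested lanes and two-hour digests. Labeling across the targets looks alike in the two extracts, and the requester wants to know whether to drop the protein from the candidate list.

1. Repeat with a substrate that the mock extract can repair. Stacked Cas9 targets can hold synthesis at the no-repair level, leaving depletion nothing to reduce. Persistent Cas9 binding is the suspected, unproven cause.
2. Alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp. Nick and gel-purify the circles so that no enzyme remains.
3. Prebind Tet repressor for an hour and add it to both extracts. It inhibits resealing while letting forks pass, so expect nearly complete collapse. Omit it for no-collapse controls.
4. Measure collapse in each extract, since depletion could alter it. Use f = 2L/(L + C), where L and C are early linear and circular monomer signals.
5. Recover two-hour products with phenol–chloroform, because columns lose large species. Digest, then normalize the nick-spanning fragment to a control fragment and the matching no-collapse reaction.
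6. Compare each signal with its own no-repair baseline, 1 − f/2, adjusted for replication efficiency. Judge the candidate only once the mock clearly exceeds baseline, and confirm any defect by adding the protein back.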